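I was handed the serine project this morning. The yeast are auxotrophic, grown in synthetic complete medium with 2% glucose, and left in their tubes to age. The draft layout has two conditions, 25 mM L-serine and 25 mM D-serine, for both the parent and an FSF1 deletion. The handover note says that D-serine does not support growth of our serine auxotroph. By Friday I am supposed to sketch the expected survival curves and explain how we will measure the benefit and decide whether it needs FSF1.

My first impulse is to draw D-serine where untreated cells would be. But the growth test only tells me that it cannot replace the nutrient. It could still be degraded or do something else. In conditions like ours, D-serine extends lifespan from roughly 10 mM, with a benefit that plateaus while that of L-serine continues to grow. At 25 mM, I should sketch L-serine longest, D-serine in the middle and untreated shortest.

That exposes the biggest gap in the layout, which has no untreated tubes. Here is what I need to do.

1. I will add untreated cultures of both strains and run matched isomers at 5, 10, 25 and 30 mM, with independent replicates.

2. I will compare mean lifespans, with confidence intervals, dose by dose. L minus untreated answers the question about total benefit. D minus untreated reveals any activity in the supposed control. L minus D, all that the draft could deliver, gives the stereospecific advantage.

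3. I will repeat the dropout growth test up to 30 mM, reading it strictly as a test of nutrition.

4. I will take separate pH and acetic acid measurements. L-serine can lessen acidification without reducing acetic acid, and 10 mM D-serine can aid survival with pH unchanged, so neither reading replaces viability counts.

5. I will judge FSF1 first where only L-serine works, probably 5 mM, and then at the higher doses. The requirement fades as the dose rises, so 25 mM alone could make the gene look irrelevant. The deletion gets its own untreated baseline, plus glucose-restricted cultures to check that it can still live longer.

6. I will include an osmolarity-matched condition, since the mechanism of D-serine is unknown and might be shared by concentrated L-serine.

My Friday sketch will have no survival times on it. The pattern comes from a single strain and medium, and our dose series must locate the threshold for us.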